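In Zahn-Wellens testing (OECD 302B), passing the 3-hour adsorption check does not make it safe to read later loss of dissolved organic carbon (DOC) as biodegradation. A soluble sulfonated polyester in activated sludge can pass that check and exceed 70% removal while oxygen uptake indicates only about a third biodegraded.

To catch such false passes, measure oxygen uptake and DOC in the same set of bottles at inherent-test sludge loading. Aerate sludge overnight and wash it by three centrifugations (6,000 RCF, 15 minutes). Use 100–500 mg/L solids in pH 7.2 mineral medium, at 2.5–4 mg solids per mg DOC; start near 100 mg/L to meet the blank limit. Use sealed pressure-sensor bottles with NaOH traps, leaving enough headspace oxygen for the substance plus 1–1.3 mg per mg solids. Include duplicates, blanks, a reference and toxicity controls, and incubate in darkness at 22–25 °C for 28 days. Measure initial and final DOC after centrifugation (6,400 RCF, 15 minutes) and 0.45 μm filtration. Divide blank-corrected oxygen uptake by theoretical or measured chemical oxygen demand. Require reference degradation of at least 60% within 14 days, blanks at most 150 mg O₂/L, replicate relative standard deviation at most 20%, final pH 6.0–8.5, and passing leak and sulfite checks.

DOC falls whenever carbon leaves solution, and a 3-hour check cannot detect later events. One possible explanation for the gap is that breakdown products adsorb to sludge or glass. Precipitation or uptake into cells with little oxidation are alternatives. Oxygen uptake exposes the lack of mineralization in each case, although it does not locate the missing carbon and normally stays below theoretical demand because some carbon becomes biomass.

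Report a biodegradation pass when oxygen uptake reaches 60%. When it falls short despite high DOC removal, confirm that oxygen was not limiting and report the excess as removal without demonstrated mineralization. Testing suspect monomers and analysing residues is a workable way to investigate the gap.

The same-bottle gap is established for one polyester, BMT-C*, in urban sludge. One of its monomers, sodium 5-sulphoisophthalate, also disappears in Zahn-Wellens tests without notable oxygen uptake in separate bottles. Benzoate, diethylene glycol and inulin pass by both methods, so DOC gives the right verdict for them. Other synthetic soluble polymers and industrial or adapted sludges are untested, so assume neither agreement nor a gap.

By default, pair DOC with oxygen uptake before calling a soluble polymer biodegradable, and report DOC loss alone as removal.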